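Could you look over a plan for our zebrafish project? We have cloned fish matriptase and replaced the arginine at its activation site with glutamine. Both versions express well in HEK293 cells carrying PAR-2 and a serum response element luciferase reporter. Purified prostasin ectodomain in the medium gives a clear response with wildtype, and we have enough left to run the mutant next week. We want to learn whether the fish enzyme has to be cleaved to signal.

Supply prostasin as a plasmid for this comparison. The ectodomain can stimulate wildtype matriptase while leaving an uncleavable mutant silent, even though that mutant signals about normally beside active, membrane-anchored prostasin. Your successful pilot therefore cannot validate a negative result next week.

For each well of a 24-well plate, cotransfect 100 ng each of matriptase, HAI-1, PAR-2 and full-length prostasin with its anchoring signal intact, plus 50 ng of firefly reporter and 20 ng of Renilla. Replace the medium at 18 and 48 hours, serum-starve overnight, and measure firefly/Renilla without adding protein.

Run wildtype, your mutant, a catalytic serine mutant and no matriptase, each with active prostasin, inactive prostasin and empty vector. Divide every ratio by the no-matriptase ratio for that prostasin condition. A mutant signal that needs both active sites indicates that cleavage is dispensable.

The evidence for this difference between formats is narrow and may not extend to fish proteins. Include mammalian R614Q matriptase as a positive control, and interpret a silent fish mutant only once R614Q responds.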